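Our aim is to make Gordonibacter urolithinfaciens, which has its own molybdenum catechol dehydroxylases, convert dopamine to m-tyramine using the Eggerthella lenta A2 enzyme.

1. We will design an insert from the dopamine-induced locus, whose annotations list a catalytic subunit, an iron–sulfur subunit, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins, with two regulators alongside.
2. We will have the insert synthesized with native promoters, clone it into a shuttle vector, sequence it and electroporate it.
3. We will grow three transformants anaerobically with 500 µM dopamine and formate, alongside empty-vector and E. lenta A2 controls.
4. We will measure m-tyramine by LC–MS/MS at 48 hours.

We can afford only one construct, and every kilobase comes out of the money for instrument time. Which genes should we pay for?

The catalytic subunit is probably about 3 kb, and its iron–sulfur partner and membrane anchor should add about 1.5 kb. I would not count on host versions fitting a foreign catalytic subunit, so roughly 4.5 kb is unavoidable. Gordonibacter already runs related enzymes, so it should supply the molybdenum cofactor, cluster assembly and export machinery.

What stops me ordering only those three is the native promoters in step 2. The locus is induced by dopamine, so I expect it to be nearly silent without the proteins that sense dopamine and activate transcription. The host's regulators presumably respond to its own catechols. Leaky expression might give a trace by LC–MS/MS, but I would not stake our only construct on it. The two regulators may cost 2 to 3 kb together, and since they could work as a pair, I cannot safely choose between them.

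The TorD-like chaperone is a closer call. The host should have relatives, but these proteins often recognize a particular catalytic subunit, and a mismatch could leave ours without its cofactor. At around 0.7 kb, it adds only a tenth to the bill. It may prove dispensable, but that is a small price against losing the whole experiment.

The same test has to apply to the five remaining genes. What evidence do we have that any can go? Ferredoxins often dock with particular partners, so these three could be the route by which electrons reach this enzyme, and the host's versions might not fit. The helicase-domain and hypothetical proteins have no obvious part in the chemistry, but they belong to a locus that dopamine switches on, and either could be needed for expression or assembly. An unhelpful annotation does not make a gene safe to delete.

Nor can we count on sensitive detection to rescue a poor guess, since a missing partner could mean no m-tyramine at all. We would then have saved instrument time only to measure blanks, with no money to rebuild.

I would order the whole locus, with the three subunits, the chaperone, all three ferredoxins, the helicase-domain protein, the hypothetical protein and both regulators, keeping the native promoters and spacing. A few of those eleven may prove unnecessary, but trimming can wait until we have a construct that works.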